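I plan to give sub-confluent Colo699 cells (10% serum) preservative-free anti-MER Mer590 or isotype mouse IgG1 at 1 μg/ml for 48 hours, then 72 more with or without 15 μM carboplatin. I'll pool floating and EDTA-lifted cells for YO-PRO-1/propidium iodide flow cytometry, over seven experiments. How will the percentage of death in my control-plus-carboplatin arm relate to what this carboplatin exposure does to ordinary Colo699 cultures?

It should be essentially the same, within normal variation between experiments, as the death this carboplatin exposure causes in ordinary Colo699 cultures of the same age and density.

The only extra ingredient is the control IgG1, so could five days with it shift survival or drug sensitivity? It would need to bind something on the cells, bring in something toxic, or recruit a killing mechanism. An isotype control has no intended target here, and an epithelial tumour line is not expected to signal appreciably through Fc receptors. There are no immune effector cells, and your antibody is preservative-free, so azide is out. As for bulk effects, 1 μg/ml is about 7 nM, against several milligrams per ml of serum protein. Carboplatin is in roughly 2,000-fold molar excess, so the antibody cannot meaningfully soak it up either.

Pooling floating and attached cells keeps the detached dead cells in your count. I would use that arm as the carboplatin baseline and compare Mer590 plus carboplatin against it, paired within each of the seven experiments.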